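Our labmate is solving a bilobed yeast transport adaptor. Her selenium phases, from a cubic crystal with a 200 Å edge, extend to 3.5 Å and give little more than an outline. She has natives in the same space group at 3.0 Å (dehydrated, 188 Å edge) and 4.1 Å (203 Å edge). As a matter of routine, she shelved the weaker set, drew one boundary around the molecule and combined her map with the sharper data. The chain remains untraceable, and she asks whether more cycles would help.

More cycles are unlikely to help. A 6% shorter edge may mean that the lobes have moved, and averaging with one operator would then blend mismatched density. She should retrieve the 4.1 Å set, whose edge differs by only 1.5%, and average with it first, using consistent indexing and refining a near-identity operator. If connectivity improves, she should cut out each lobe's density and place the pieces separately in the 3.0 Å data by molecular replacement. Comparing those placements with the original arrangement will test whether the lobes actually moved.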